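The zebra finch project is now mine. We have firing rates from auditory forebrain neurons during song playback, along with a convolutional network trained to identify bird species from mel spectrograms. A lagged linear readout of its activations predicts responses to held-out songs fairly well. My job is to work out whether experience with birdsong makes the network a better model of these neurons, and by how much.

My answer depends on what stands in for an inexperienced network. Default random weights usually carry most of the spectrogram through, whereas scrambled trained weights can lose it and make experience look too valuable. So I will build several new copies from the default initializer, with nothing learned carried over, and subtract their average score from the trained one.

Before trusting that number, I'll run the same lagged readout on the mel input itself. If my copies' first layers fall far short of it, I'll look for saturated or silent units.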